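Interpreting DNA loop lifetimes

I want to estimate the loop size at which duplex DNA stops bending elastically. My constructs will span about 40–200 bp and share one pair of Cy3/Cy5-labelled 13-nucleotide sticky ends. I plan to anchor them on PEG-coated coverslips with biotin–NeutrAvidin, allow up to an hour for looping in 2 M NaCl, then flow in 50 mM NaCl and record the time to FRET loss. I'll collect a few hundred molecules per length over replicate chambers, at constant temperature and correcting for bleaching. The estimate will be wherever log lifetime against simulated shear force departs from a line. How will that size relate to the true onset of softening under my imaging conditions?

We're using the linker as a force gauge, so let's ask what that assumes. The exponential force law suits a short duplex that melts over one main barrier, and a 13 bp linker is that kind of material. Salt strongly affects its lifetime, but every construct has the same linker in the same final buffer. Salt therefore sets a shared intercept and slope. To fake an onset, the linker's own force response would have to bend sharply within our range. Our forces run roughly from under 1 pN to around 10 pN, where gentle curvature is possible but an abrupt change of rupture pathway is unlikely. Softening should instead give a distinct levelling off, with small loops outliving the extrapolation.

We also assume that the loop forgets how it was made. Could 2 M salt select kinked molecules that stay kinked? In intact duplex, kinks and small bubbles should relax in far less than a second, while we expect loops to last many seconds to minutes. High salt thus affects how many loops we collect, and their bending re-equilibrates in 50 mM. We only need buffer exchange to be fast relative to the shortest lifetimes.

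So the departure should approximate the true onset of softening in our 50 mM imaging buffer, to within the spacing and scatter of our lengths. It may fall slightly on the short side, because enough loops must soften to shift the lifetime visibly. We shouldn't carry that size over to magnesium-containing or high-salt buffers.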